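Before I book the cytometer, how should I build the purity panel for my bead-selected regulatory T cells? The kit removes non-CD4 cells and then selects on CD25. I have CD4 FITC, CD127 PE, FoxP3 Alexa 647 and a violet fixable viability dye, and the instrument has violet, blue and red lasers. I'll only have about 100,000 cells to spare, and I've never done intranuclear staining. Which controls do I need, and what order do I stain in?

Keep your four reagents and add CD25 PE-Cy7, which your blue laser will excite. Choose a clone that the kit maker confirms isn't blocked by the selection antibody, and check that the kit hasn't already labelled CD25 with PE. Stain for viability first, then surface markers, and FoxP3 last.

Use a FoxP3 transcription factor buffer set, since ordinary cytokine permeabilisation buffers work poorly. In a V-bottom plate:

1. Wash in protein-free PBS and stain with viability dye, typically at 1:1,000, for 20 minutes in the dark.
2. Wash in staining buffer, add Fc block, then stain CD4, CD25 and CD127 in 50 µL for 25 minutes at 4°C.
3. Wash, resuspend thoroughly, and fix for 30 to 45 minutes.
4. Wash twice in permeabilisation buffer. Spin at 600 to 800 g from here, as fixed cells pellet poorly.
5. Stain FoxP3 in permeabilisation buffer for 30 to 45 minutes at room temperature.
6. Wash twice in that buffer and resuspend in 150 µL of staining buffer.

Put all 100,000 Tregs into the full stain, expecting to lose up to half, and use unselected cells for these controls:

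1. Run an unstained sample, fixed like the others.
2. Compensate with single-stained beads for the antibodies and a mixture of live and heat-killed cells for the dye, all taken through fixation.
3. Include fluorescence-minus-one controls for FoxP3, CD25 and CD127.
4. Fully stain the starting material to show enrichment. Also stain the CD25-depleted fraction, whose conventional T cells are your best guide to the FoxP3 boundary.

Gate on scatter, singlets, live cells, CD4, then CD25-high CD127-low cells, and confirm FoxP3. Report purity as a percentage of all live singlets so that non-CD4 contaminants count. About 10,000 live events is plenty. If CD25 looks blocked, use FoxP3 against CD127 instead.

Book an hour, and rehearse once on unselected cells to titrate FoxP3 and set voltages, because fixation shifts scatter.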